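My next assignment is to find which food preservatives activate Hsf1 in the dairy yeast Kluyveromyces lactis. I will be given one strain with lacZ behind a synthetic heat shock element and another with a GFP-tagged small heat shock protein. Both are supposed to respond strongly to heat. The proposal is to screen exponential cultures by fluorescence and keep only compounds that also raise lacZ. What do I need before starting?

I need evidence that each reporter can see preservative stress, and heat cannot supply it. In Saccharomyces cerevisiae BY4741, synthetic and native reporters that agree on heat can disagree on peroxide. Even there, labs get different results. For my yeast and compounds this is only a risk, but it could make the confirmation step erase responses.

I will spend a few days on representative preservatives. For each reporter, I want three wild-type cultures at the screening density, divided among solvent alone, a heat shock suited to this species, and two doses of each compound. I will sample early and late.

If only heat works, I will look at target mRNA before reporting no detectable activation. If heat fails too, I will check density and the assays.

A compound that moves just one reporter stays a candidate. To test Hsf1 involvement, I will first try mRNA measurements and mutation of that promoter's heat shock elements. I will demand two positives only where both reporters detect the stress under matching conditions, and otherwise screen with whichever responds.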